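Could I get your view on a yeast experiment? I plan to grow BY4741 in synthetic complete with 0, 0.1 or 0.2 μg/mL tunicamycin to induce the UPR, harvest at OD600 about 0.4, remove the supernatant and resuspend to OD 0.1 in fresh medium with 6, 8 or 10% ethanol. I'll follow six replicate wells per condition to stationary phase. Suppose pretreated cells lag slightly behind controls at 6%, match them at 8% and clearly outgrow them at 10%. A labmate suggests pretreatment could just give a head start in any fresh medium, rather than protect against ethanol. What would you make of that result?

Let's sketch what your labmate's idea predicts. If pretreated cells simply restart sooner in fresh medium, we should see them ahead at all three ethanol concentrations, including 6%, the closest to ordinary medium. Now we draw your result beside it: behind at 6%, level at 8%, ahead at 10%. Slower growth at high ethanol could stretch a small head start into a large time gap, but it couldn't reverse its sign. To rescue the idea, we would need an extra handicap that wins at 6% and loses at 10%, and then we are back to an effect that depends on ethanol. A 0% ethanol arm would measure the baseline directly, but the argument doesn't hinge on it.

Next we might worry about the inoculum. Tunicamycin can change cell size and viability, so equal OD needn't mean equal numbers of live cells, and a little drug will travel with the unwashed pellet. But each culture feeds all three ethanol conditions, so any starting offset is shared. As for carryover, if we leave roughly 2% of the old medium and dilute fourfold, we have at most about 1 ng/mL, far below your inducing doses. Lingering glycosylation stress could explain the slight lag at 6%, but neither a counting offset nor that trace of drug is likely to produce a clear advantage only at 10%.

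So we would read this as tunicamycin pretreatment improving tolerance of severe ethanol stress, with a small growth cost that shows under milder stress and is balanced by the benefit at about 8%. A general head start doesn't fit that crossover. We can credit the pretreatment on these data, while attributing the protection specifically to the UPR would be a further step, since tunicamycin also triggers other responses, including cell wall signalling.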